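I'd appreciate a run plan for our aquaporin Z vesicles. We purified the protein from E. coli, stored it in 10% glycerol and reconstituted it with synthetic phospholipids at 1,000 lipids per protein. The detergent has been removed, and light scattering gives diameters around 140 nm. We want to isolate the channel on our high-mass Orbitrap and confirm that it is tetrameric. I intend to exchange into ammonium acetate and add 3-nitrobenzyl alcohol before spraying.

Your proposed preparation fits this sample. A strong supercharger deserves reconsideration with cell-derived vesicles, which have only about 30–50 lipids per protein and tend to aggregate. There, plain glycerol offers mild charging and stability. Yours were reconstituted at 1,000 lipids per protein, exactly the lipid-rich case that stronger agents suit.

1. Exchange into ammonium acetate as usual, removing residual glycerol and nonvolatile salts.
2. Add 3-nitrobenzyl alcohol to 0.1% and mix gently before spraying.
3. Keep emitter size and position consistent so that charging is reproducible.
4. Hold the collision cell at low voltage and increase source activation gradually until a resolved charge series appears. Stop short of conditions that break up the complex.
5. Compare its mass with four times the monomer mass, allowing for bound lipids.
6. Isolate one charge state and raise the collision energy to eject a subunit.

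A monomer and complementary trimer whose masses and charges sum to those of the precursor would confirm the tetramer.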